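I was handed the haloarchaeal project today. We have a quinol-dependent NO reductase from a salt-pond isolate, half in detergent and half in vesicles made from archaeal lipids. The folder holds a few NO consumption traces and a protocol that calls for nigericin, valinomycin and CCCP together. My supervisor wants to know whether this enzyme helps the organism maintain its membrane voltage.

These traces steepen when ionophores release an opposing gradient, but flatten if they inhibit the protein. Valinomycin can do both, concealing coupling. That warning rests on one enzyme, so I need to test ours. I'll compare each compound and the cocktail against solvent in detergent, where only direct effects remain. Then I'll give fresh vesicles a harmless protonophore alone, 10 µM CCCP if it passes. High NO can hold back uncoupled vesicles especially, so I'll run separate traces to exhaustion and calculate uncoupled rate / coupled rate at one low concentration, perhaps 7 µM.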